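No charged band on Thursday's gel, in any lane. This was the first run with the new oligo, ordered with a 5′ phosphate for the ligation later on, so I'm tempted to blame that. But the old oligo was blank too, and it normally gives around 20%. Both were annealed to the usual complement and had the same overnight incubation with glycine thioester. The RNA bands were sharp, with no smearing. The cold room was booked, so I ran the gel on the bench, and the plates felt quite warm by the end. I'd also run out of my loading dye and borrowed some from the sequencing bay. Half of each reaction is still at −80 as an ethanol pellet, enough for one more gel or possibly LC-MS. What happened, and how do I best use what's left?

Most likely the RNA was charged and the ester hydrolysed during analysis. Sequencing dye is usually formamide with EDTA at about pH 8, sometimes with NaOH, and glycyl esters are short-lived when warm and alkaline. The backbone tolerates much more, hence the sharp bands. The 5′ phosphate can't explain the old oligo failing too.

The other real possibility is that charging failed in both tubes, through degraded thioester or the wrong pH. Before touching the pellets, check the thioester by NMR, measure the pH of a mock reaction, and spot some diluted borrowed dye on pH paper.

Then charge a fresh batch of the old oligo and split it between fresh acidic dye and the borrowed one. Use about 90% formamide with 10–20 mM sodium acetate at pH 5 and 1 mM EDTA, and don't heat the samples. Run your acid urea gel in the cold room with chilled 0.1 M sodium acetate at pH 5, keeping the power low enough that the plates stay cool.

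- A band only with acidic dye identifies the borrowed dye as a cause.
- A band with both points to Thursday's warm run, or a one-off setup error.
- No band with either means you should remake the thioester stock and buffers before going further.

Once the control is back near 20%, run the pellets the same way, beside that control and untreated samples of each oligo, since the phosphate changes mobility. They should keep well at −80 meanwhile. Spin cold, dry only briefly, and dissolve on ice in 10 mM acetate at pH 5 just before loading. If you can spare a little, treat it at pH 9 and 37 °C for 30 minutes to confirm that the band disappears.

I'd choose the gel over LC-MS unless you already have a method that preserves these esters, because the usual warm, basic oligo conditions could give another ambiguous blank. If both pellets are blank beside a good control, repeat the charging.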